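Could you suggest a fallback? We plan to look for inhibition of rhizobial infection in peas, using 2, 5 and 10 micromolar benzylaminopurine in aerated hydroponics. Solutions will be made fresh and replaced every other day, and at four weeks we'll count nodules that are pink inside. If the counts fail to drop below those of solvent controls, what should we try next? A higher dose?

I wouldn't blame degraded hormone, given how often you'll replace it.

Look first at your reliance on one recognition test outside the circumstances that earned it trust. If something else passes that test, the target can dwindle while its apparent numbers hold steady. In mice, resident Staphylococcus aureus can share an introduced strain's sequence type, so colonisation seems to succeed even when it has failed.

Your equivalent of the residents would be pseudonodules, except that your treatment would itself create them. You could dismiss real inhibition, and more hormone wouldn't resolve that.

Mature cytokinin-induced pseudonodules of chickpea can develop pink centres and peripheral vascular bundles without rhizobia, which makes colour inadequate evidence of infection. This isn't established for pea, so check before changing doses. Grow uninoculated plants at each concentration, including zero. Section structures from all groups through the middle, the pink ones too, and apply 0.05% toluidine blue at pH 4.4. Inoculated solvent controls should show large central cells with dark purple contents. Redraw your dose response using only structures that have such cells.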